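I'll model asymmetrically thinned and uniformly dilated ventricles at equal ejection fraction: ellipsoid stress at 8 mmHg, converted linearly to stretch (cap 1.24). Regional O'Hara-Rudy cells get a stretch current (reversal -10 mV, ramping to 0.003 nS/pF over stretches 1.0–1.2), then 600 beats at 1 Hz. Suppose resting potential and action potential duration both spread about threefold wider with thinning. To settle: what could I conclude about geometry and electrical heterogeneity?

Picture ourselves as one of these cells. We know nothing about ejection fraction or wall shape. We receive one stretch value, which opens a fixed leak, and are paced for ten minutes. Between beats the leak pulls us toward -10 mV with at most about 0.23 pA/pF, which our inward rectifier holds to a depolarization of a few millivolts at most. On the plateau it turns outward and hastens repolarization. Our ions adjust gradually, and at beat 600 we are still an excitable, mildly perturbed cell.

Could the uncertain maximum conductance decide the comparison? It multiplies the leak in both geometries, so while responses are roughly proportional, halving it halves both spreads and leaves their ratio near three. To overturn the ordering, it would have to drive cells into strongly nonlinear behaviour, such as failed repolarization, and we are well short of that. The ramp's ceiling matters more to the exact ratio, because cells at 1.20 and 1.24 feel the same thing. But clipping should chiefly affect the thinnest regions and understate their spread, unless the uniform ventricle also sits near 1.2, which our stretch values will show.

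We also experience a simplified life, holding our diastolic stretch throughout each beat with no neighbours. A real cell's length changes during systole, and coupling smooths voltage differences. That could substantially alter the duration spread in tissue, especially at borders, though it doesn't undermine the comparison between these models.

We can therefore conclude that, in this model, asymmetric thinning is sufficient to produce about threefold greater electrical heterogeneity than uniform dilation at equal ejection fraction, through more uneven stretch. The direction should survive reasonable conductance changes, while the absolute millivolts and milliseconds depend on the value chosen. The two readouts reflect the same current, so they aren't independent confirmations, and arrhythmia risk would need a coupled tissue model.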